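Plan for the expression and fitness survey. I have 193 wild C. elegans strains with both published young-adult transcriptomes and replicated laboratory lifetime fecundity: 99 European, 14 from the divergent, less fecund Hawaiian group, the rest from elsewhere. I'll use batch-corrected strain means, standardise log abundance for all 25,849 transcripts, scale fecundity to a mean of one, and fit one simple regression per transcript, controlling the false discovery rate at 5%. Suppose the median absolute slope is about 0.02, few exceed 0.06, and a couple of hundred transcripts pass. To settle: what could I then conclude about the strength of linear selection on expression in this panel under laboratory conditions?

Each slope is a standardised selection differential, so 0.02 means 2% more or less fecundity per standard deviation of expression. Could the Hawaiian strains distort this? With 14 of 193 strains and an illustrative 25% fecundity deficit, a transcript perfectly marking that group would acquire a slope of roughly 0.065. Ancestry could therefore explain individual hits, but it would mostly inflate magnitudes, as sampling noise does. To conceal widespread strong selection, it would have to cancel true effects across thousands of transcripts, which is implausible.

I could conclude that linear selection on expression through laboratory fecundity is generally weak in this panel, with detectable associations for under 1% of transcripts.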